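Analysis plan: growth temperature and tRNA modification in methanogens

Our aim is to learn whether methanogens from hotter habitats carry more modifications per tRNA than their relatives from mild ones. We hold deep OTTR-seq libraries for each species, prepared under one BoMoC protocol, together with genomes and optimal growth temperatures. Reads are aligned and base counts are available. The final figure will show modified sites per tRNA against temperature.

The comparison depends chiefly on which sites are counted. We will require **misincorporation above 10% at G and C, and above 5% at A and U**. Background alone often carries G and C past 5%, and thermophile tRNAs tend to be richer in these bases. A flat 5% rule could thus create a temperature trend from composition. Testing against each base's background would not prevent this, because deep coverage makes noisy unmodified sites significant. Such errors also survive replication.

Each species will be processed as follows.

1. We will exclude precursor reads and calculate k/n at mature positions, where k counts mismatches and n is depth.
2. For each reference base, t will be the 75th percentile of its rates.
3. We will obtain p = BetaCDF(t; k + 1, n − k + 1), with Benjamini–Hochberg correction.
4. Sites with adjusted p < 0.05 that exceed their base's cutoff will form the high-confidence set. Remaining significant sites will be tabulated as moderate-confidence.
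5. Recurring artifacts in short repeats or beside strong modifications will be removed using patterns from previously mapped tRNAs. Proximity alone will not disqualify a site.

The cutoffs lack independent error estimates, so we will inspect them before comparing species. Log-scale plots for each base will distinguish known modifications from other positions, and a cutoff will rise if much background lies above it. Scattered, barely passing G/C calls at unannotated positions will suggest noise. Expected signals such as m¹G37 and m¹I57 will serve as positive controls.

The main figure will use high-confidence counts. A supplement will add the moderate tier, which includes both weak true signals and false positives, and any trend appearing only there will be treated as unresolved. Conclusions will cover detectable modifications only, since this assay largely misses ribose methylations, pseudouridine and dihydrouridine.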